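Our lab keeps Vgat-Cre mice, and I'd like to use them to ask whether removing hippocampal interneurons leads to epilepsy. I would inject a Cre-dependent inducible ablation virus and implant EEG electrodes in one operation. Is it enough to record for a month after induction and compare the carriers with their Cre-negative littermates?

I would add a recording before induction and a group of unablated carriers. Your present plan cannot show whether a seizing mouse was epileptic before it lost any cells.

The reason for checking comes from a related line. In one C57BL/6N colony of Vgat-FlpO mice, around half of adult heterozygotes show seizures on cortical EEG after hippocampal injection and implantation, with nothing ablated. The cause has not been identified. That proportion should not be carried over to your mice, and practical experience is that other lines seldom seize after surgery. However, a Vgat-Cre line is reported to become epileptic unusually easily under repeated stimulation, so I think the extra week is worthwhile.

Here is the procedure, although nobody has shown that it beats other designs.

1. Operate on all carriers in the same way, and assign littermates to inducer or vehicle. The vehicle carriers will share any background susceptibility, wherever it comes from.
2. Leave two weeks for recovery.
3. Collect round-the-clock video-EEG for one week, and review it for every carrier. Seizures here reveal a background problem, but do not implicate the Cre insertion.
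4. Record during induction and for the following four weeks. Retain the vehicle group even if the baselines are silent, because infrequent or deep seizures can be missed.
5. Tabulate the weeks individually, so that a short flurry after cell death isn't counted as permanent epilepsy.

Keep some virus-injected Cre-negative mice as well, since they show whether expression requires Cre.

If no mouse seizes at baseline and persistent seizures develop only after ablation, you can present that as evidence of newly caused epilepsy. If some seize at baseline, compare the change in induced carriers with the change in vehicle carriers, and describe any excess as an existing epilepsy made worse.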